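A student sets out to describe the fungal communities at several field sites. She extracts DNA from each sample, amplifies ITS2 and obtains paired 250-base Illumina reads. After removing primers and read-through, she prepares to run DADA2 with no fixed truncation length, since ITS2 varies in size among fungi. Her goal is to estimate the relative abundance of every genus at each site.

Question 1: How could she miss the commonest genus?

Answer: Quality can collapse mid-read in particular taxa. Their pairs then fail filtering or merging, which inflates every other genus.

Question 2: What should she do before filtering?

Answer: She should run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on every sample and keep complete pairs. Cutting each read where five consecutive bases first average below Q20 removes the obstructing tails.

Question 3: How can she tell whether it helped?

Answer: The problem's prevalence is unknown, so she should compare trimmed and untrimmed counts, looking for recovered genera and for long amplicons lost through insufficient overlap.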